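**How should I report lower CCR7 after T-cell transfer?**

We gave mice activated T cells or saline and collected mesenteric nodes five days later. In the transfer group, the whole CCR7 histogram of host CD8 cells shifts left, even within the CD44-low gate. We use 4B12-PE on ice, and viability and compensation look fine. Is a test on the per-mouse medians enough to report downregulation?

**Best answer:** No test on those medians can distinguish fewer receptors from occupied ones. If transfer raises nodal CCL19, the bound chemokine can obstruct 4B12 while CCR7 stays on the surface.

Repeat with two cold aliquots from every mouse, saline group included. Before staining, strip one in ice-cold 0.2 M acetic acid containing 0.5 M NaCl, and handle the other in ordinary buffer. Quench straight away with excess cold buffered medium and wash twice. Stain both alike, with a viability dye and a fluorescence-minus-one control for each.

Not every lab sees this effect, so try it first on control cells loaded with CCL19 on ice. Confirm that they dim, then find the shortest exposure, around 15–60 seconds, that restores staining while sparing viability, lineage markers and unloaded cells' CCR7.

Report both background-subtracted medians and test whether stripping changes the group difference. Recovery to the washed saline level suggests occupancy, whereas falling saline values suggest acid damage. If a gap persists, investigate internalization and synthesis with permeabilized staining and mRNA.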